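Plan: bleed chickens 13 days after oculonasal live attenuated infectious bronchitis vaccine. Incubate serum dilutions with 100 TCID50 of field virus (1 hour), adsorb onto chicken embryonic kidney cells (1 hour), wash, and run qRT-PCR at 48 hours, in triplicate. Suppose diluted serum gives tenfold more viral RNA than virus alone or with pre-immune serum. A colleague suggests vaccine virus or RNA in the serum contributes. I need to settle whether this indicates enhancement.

The immune serum comes from birds given a replicating virus, whereas neither comparator does, so any vaccine material would not cancel. The question is whether there could be enough to supply nine times the signal produced by 48 hours of field virus growth.

Passive RNA carry-over is a very poor candidate. Attenuated infectious bronchitis virus replicates mainly in the respiratory tract, and little if any is expected in serum at day 13. That trace would then be diluted, mostly washed away, and measured against the progeny of a productive infection. Live vaccine virus could amplify, but it would have to persist in blood alongside developing antibody and, after dilution, outgrow 100 TCID50 of field virus. This is also unlikely. Either contribution should generally weaken with dilution, whereas enhancement typically peaks at sub-neutralising concentrations.

The sera also differ in more than antibody, because the birds are older and recently infected. A general serum effect is already disfavoured by the agreement between pre-immune serum and virus alone, provided the dilutions match. A vaccine-induced factor other than antibody remains possible, but that would affect the explanation for the increase without making it false.

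The tenfold rise is therefore best read as enhancement of infection by immune serum in these cultures, and vaccine carry-over is an implausible explanation. Wells given immune serum without field virus, expected to be negative, would answer the colleague directly. Calling the effect antibody-dependent would require it to track with the immunoglobulin fraction, and it would not by itself establish worse disease in vaccinated birds.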